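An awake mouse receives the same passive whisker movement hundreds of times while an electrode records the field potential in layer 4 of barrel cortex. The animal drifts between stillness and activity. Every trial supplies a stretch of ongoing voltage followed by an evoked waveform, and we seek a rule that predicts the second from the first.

The animal is awake, so its states differ spectrally up to about 20 Hz. Write response = f(onset level, state) + noise, and estimate state by R = power(a to b Hz) / power(1 to 50 Hz). The anesthesia convention, 1–5 Hz, can give different waking states the same R, and no f can recover what R discards. Hence a and b must be fitted too. For each recording, cross-validate several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz, then compare the winner with 1–5 Hz on untouched trials.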